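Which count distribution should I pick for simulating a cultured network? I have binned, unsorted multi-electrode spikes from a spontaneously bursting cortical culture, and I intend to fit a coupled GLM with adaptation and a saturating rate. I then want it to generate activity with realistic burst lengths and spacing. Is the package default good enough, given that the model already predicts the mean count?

Spikes in a bursting network drive later spikes, so in your model the scatter around the mean shapes what happens next. Choose negative-binomial counts for the fit and the simulation alike.

Their variance is λ + λ²/r for mean λ and shape r, against λ for the usual Poisson default. The difference is slight between bursts and large within them, where it unsettles the active state and brings the burst to an end sooner. Run the same parameters with Poisson draws and you get frequent, drawn-out bursts. Refit under Poisson and you get very few.

Set r beforehand, close to the per-electrode count dividing quiet from bursting. About 0.2 works if your median electrode averages around 0.04 spikes per 10 ms bin. Keep the saturation, and assess the model while it runs on its own output. Mean burst size, length and spacing will come out somewhat low, and close pairs will be missed, but the match beats either Poisson route.

When you save the fit, save the sampler and r with it.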